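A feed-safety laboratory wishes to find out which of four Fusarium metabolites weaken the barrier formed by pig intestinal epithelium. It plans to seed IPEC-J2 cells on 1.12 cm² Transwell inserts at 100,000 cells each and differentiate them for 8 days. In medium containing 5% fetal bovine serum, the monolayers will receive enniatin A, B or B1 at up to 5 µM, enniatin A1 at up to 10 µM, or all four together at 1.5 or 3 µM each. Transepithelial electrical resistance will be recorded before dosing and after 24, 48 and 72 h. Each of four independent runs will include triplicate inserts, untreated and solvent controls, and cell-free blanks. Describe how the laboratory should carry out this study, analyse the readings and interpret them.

Electrical resistance measures how well a monolayer restricts ion flow. Confirm a stable plateau before dosing, match solvent concentrations, and read at constant temperature. Subtract blanks, multiply by 1.12 cm², and normalise each insert to its baseline. Average triplicates and compare with solvent controls by repeated-measures analysis (n = 4), correcting for multiple comparisons.

A reproducible, dose-related fall identifies a barrier-weakening enniatin. Compare mixtures with their components, remembering that they total 6 or 12 µM.

These ionophores could kill cells at micromolar doses, but that also breaches the barrier, so the identification stands. To claim additionally that junctions loosen between living cells, confirm preserved viability with neutral red at 72 h.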